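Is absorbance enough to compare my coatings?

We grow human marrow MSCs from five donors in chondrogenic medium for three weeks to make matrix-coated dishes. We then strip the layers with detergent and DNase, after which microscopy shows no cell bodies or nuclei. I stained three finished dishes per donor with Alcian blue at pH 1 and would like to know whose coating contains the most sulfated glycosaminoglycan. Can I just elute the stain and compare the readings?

Best answer: You can. Eluted dye overrates a culture when much of the blue sits within cells, because the reader cannot distinguish that from deposited material. You removed the cells before staining, so your signal belongs to the coating.

Elute equal-sized dishes in equal volumes of 6 M guanidine hydrochloride and measure near 620 nm, within the linear range. Subtract the value for an uncoated dish stained and washed identically, then compare donor means. Donors separated by less than the variation between their dishes should be considered level.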